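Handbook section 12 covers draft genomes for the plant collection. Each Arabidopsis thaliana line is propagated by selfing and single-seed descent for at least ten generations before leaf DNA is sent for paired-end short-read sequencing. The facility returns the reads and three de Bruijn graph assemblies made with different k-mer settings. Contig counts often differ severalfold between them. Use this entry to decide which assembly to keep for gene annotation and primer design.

1. Confirm the line's breeding record, because it determines how to read a fragmented result. In diploids with about 1% heterozygosity or more, alleles can become separate short contigs, inflating a draft even as true sequence goes missing. Such material needs its mapped depth and SNP density checked against expectations. Ten generations of selfing leave our lines almost entirely homozygous, so ordinary selection applies.

2. Screen for contaminants and set aside organelle contigs, since these distort statistics for the nuclear genome.

3. Tabulate N50 and total length with the same minimum contig size for all three drafts, so that the comparison is fair. Breaks in these lines usually reflect repeats, coverage, and the choice of k.

4. Run BUSCO with one lineage dataset throughout, because long contigs are useful only if the expected genes are present.

5. Keep the most contiguous draft with high completeness and a plausible length. It will give the most intact gene models and flanking sequence for primers.

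6. Archive the settings and reads so that the work can be repeated, and begin annotation.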